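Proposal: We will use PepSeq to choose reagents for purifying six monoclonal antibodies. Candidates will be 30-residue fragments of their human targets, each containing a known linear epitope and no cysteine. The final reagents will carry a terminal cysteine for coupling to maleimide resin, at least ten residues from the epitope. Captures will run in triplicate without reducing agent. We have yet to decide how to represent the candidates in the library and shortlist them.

Review: The open decision involves an attachment handle, the sort of addition that is assumed to be silent because it lies far from the binding site. But a capture assay scores the recovery of a whole molecule, and any part of that molecule may influence the score.

Here the handle is the cysteine. It would be natural to encode the finished reagents, perhaps hoping that they will pair up and bind more tightly. Their scores would probably fall instead, and usable candidates could be discarded over a thiol that won't even be free once it is on the resin.

In PepSeq, a lone cysteine tends to lower enrichment wherever it is placed. Disulfide formation is a possible but untested explanation, and few antibodies have been examined. I recommend shortlisting on cysteine-free sequences and adding the handle at synthesis. If versions with the handle are also encoded, estimate the penalty as the median ratio of their Z scores to those of their parents. Other flanking differences can move Z substantially either way, with no dependable trend by amino acid, so keep several candidates per antibody and make the final choice by testing them on resin.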